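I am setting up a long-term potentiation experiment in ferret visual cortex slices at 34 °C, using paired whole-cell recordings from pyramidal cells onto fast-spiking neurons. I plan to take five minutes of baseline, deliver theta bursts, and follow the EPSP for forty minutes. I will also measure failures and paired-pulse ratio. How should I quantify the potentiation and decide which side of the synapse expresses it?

Most people would normalise to baseline and read fewer failures with a lower paired-pulse ratio as presynaptic potentiation. Unfortunately, recording alone can produce that pattern. Rat layer 5A inputs to fast-spiking cells nearly double within half an hour at room temperature, apparently through presynaptic dialysis, even without chelator. Their layer 2/3 counterparts remain stable, so you must measure your own connection.

First, omit the bursts. Log both break-ins and deliver spike pairs every nine seconds for 50 minutes. Scale five-sweep averages to the final ten minutes, and compare early and late failures and ratios.

If there is drift, find its source. Hold the interneuron for at least 45 minutes and patch a new presynaptic partner, then run the converse experiment separately. Whichever replacement renews the drift tells you whose break-in should set your schedule.

Induce only after the plateau and 50–100 flat sweeps, rejecting access changes over 15%. Quantify potentiation against untreated pairs at matched dialysis times, and report early values too. If untreated pairs are stable, you need not wait.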